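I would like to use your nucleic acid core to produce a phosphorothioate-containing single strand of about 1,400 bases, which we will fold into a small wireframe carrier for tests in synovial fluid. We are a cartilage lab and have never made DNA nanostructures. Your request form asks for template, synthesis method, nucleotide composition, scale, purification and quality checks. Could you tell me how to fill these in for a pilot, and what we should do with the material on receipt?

For a pilot, I would request an unmodified strand alongside two lightly modified versions, because heavy phosphorothioate substitution can spoil folding even when the PCR works well. Finalise the design first, using a tool such as DAEDALUS or ATHENA, since it determines the scaffold length and the short staple strands you must order separately.

Under template, enter a sequence-verified plasmid or synthetic gene fragment, attaching the sequence and marking the strand you need. For method, choose asymmetric PCR with a Taq-based polymerase, starting at 1 µM excess primer and 20 nM limiting primer. If yields are poor, biotinylated PCR with streptavidin strand separation is a good alternative. Avoid lambda exonuclease, which phosphorothioates inhibit.

For composition, specify 200 µM total of each nucleotide, with 0, 15 and 20% supplied as the alpha-thio form. For 20%, that means 160 µM normal plus 40 µM alpha-thio. Much less gives little protection, while folding can suffer by about 35%. Actual incorporation may differ from these ratios. For scale, 10 µg of each, roughly 20 pmol, covers about twenty small folds. Request agarose gel purification and delivery in low-EDTA Tris buffer, with absorbance readings, native and denaturing gels, and sequencing as quality checks.

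On receipt, aliquot and freeze at minus 20 °C. Fold 50 µL reactions containing 20 nM scaffold and 200 nM of each staple in TAE with 12.5 mM magnesium chloride. Heat to 90 °C for two minutes, then cool from 80 to 20 °C overnight. Look for one sharp band on a cold 2% agarose gel containing magnesium, confirm the shape by AFM, and remove spare staples with a 100 kDa spin filter. If the modified versions show more unfolded scaffold than the control, request a lower percentage.

Incubate the versions that fold well in synovial fluid at 37 °C, sampling at 0, 1, 4, 8 and 24 hours alongside buffer controls. Expect only partial protection, and let this test decide, since the best level in serum may not suit your fluid or design. Treating the samples with hyaluronidase and then proteinase K makes the gels much easier to read. Use one pooled batch of fluid, collected without EDTA, which suppresses nucleases. The staples remain vulnerable even with a modified scaffold, so if protection is inadequate, try coating the folded, unmodified carrier with oligolysine-PEG.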